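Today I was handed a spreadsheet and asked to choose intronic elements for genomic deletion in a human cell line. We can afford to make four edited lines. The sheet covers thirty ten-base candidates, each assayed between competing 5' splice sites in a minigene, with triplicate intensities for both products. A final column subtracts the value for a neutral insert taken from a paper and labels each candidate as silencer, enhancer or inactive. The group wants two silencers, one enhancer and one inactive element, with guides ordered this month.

My choices depend on those labels, and every label depends on the same subtraction. If the borrowed insert was selected only for lacking exonic enhancers and silencers, it might hold an intronic element, most likely one that suppresses the proximal site. The candidates would stay in the same order, but zero would be misplaced. I could spend months deleting an "enhancer" that is inert and an "inactive" element that is a working silencer. For now I will relabel the inactive rows as unresolved.

I can start at my desk by scanning the insert and its cloning junctions against both exonic lists and all members of the conserved intronic motif families. If I cannot obtain that catalog, I will build it from mammalian alignments, counting five- to seven-base words across 400 intronic bases on each side of internal exons. A word qualifies if it is conserved more often than others of its length, with a Bonferroni-corrected chi-squared p under 0.001.

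A clean scan would not settle things, since sequences without known motifs can be active too. What I really need is another round of transfections, in triplicate, with the candidates and six to nine unrelated ten-base controls screened the same way.

From those I will compute distal / (distal + proximal) and see how well the controls agree. Any with both a motif and the shift it predicts gets reclassified, with a note in my report. Unexplained outliers remain on display. The mean of the retained controls becomes my zero, and I will relabel candidates by t test at p under 0.01, checking their effects against the scatter between control sequences.

Last, I will retest against the most suppressive retained control and choose silencers that pass both ways. I may find there is no enhancer to choose. The guides can wait for this, and only the deletions will tell us whether these elements matter in their own genes.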